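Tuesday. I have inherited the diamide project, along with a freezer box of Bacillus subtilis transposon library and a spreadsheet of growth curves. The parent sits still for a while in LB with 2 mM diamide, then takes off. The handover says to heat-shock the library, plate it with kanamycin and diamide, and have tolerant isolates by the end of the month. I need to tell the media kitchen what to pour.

My first impulse is to request 2 mM, but what do those curves measure? Diamide is spent as it reacts with thiols, so the lag may be the time a whole population needs to clear it. One cell on agar has no such help, and more keeps diffusing in. I could be about tenfold too high, and even a fivefold cut might leave nothing. That explanation is unproven, and heat shock and kanamycin may contribute, so my pilot must include both.

I will request only a fresh series at 0, 50, 100, 200, 300 and 400 µM, and spread the inoculum I intend to screen. After 40 hours at 37 °C, I want distinct colonies with no satellites. My guess is 200 µM, with little room on either side. If only the zero plate grows, I will go lower, because waiting invites spontaneous mutants.

Then I can place the big order. I will save 2 mM for retesting every pick in broth beside the parent at matched density, expecting most to be ordinary.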